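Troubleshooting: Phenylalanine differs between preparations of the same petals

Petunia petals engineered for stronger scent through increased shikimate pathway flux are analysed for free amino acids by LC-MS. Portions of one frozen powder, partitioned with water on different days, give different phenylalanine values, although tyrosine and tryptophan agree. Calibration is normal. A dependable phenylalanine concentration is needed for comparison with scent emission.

The likely cause is arogenate decomposing to phenylalanine in unbuffered extracts, which can raise readings severalfold. Averaging repeats will retain this bias.

To fix it, substitute cold 1% 2-amino-2-methyl-1-propanol (pH 10) for the water, and resuspend dried extracts in 80% methanol containing 1 mM NaOH. Arogenate also mimics phenylalanine in the mass spectrometer, so separate them by zwitterionic HILIC and assign phenylalanine by a standard's retention time.

The effect's size in petals is not established. Process one aliquot each way, and take more phenylalanine with less arogenate in the water version as confirmation.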